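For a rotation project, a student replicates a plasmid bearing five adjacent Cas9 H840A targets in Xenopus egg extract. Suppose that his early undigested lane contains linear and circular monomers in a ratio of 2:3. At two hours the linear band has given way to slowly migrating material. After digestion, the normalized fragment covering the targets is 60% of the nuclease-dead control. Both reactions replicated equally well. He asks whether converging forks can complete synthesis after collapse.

**Question 1. Do these data show completed synthesis?**

They do not. The collapsed fraction is f = 2L/(L + C) = 4/5. Because each collapse breaks one of two daughters, the signal expected without repair is 1 − f/2 = 0.60, exactly his value. Linear molecules can enter larger products without finishing synthesis.

**Question 2. Can he conclude that the extract cannot repair these breaks?**

He cannot, because stacking Cas9 targets can itself suppress completion that a single target permits. Obstruction by bound Cas9 is likely but unproven. Intermediate numbers and wider spacing are untested, so either would need checking alongside a one-target plasmid.

**Question 3. What should he run next?**

If he needs Cas9, he should use one target, recalculate the baseline and allow about six replicates. Otherwise, he should alternate six tet operators with five Nb.BsmI sites on one strand at 23 bp intervals, nick, and gel-purify. Tet repressor, prebound for an hour and supplied in the extract, keeps the nicks open. Leaving it out provides the no-collapse control. He should count slightly shortened fragments too, since repair often deletes repeats.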